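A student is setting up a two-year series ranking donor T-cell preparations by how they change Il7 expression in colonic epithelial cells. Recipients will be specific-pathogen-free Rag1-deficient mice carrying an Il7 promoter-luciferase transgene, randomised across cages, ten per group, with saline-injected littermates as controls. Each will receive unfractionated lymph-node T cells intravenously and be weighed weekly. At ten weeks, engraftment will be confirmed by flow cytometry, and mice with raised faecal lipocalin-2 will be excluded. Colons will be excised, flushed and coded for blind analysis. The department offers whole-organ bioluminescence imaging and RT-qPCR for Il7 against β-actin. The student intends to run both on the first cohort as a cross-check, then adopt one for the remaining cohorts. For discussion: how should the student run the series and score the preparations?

We want to rank preparations by what they do to Il7 expression within epithelial cells, so let's ask what each instrument measures. Whole-colon light is roughly the number of expressing cells multiplied by their promoter activity, modified by substrate delivery and absorption. Whole-colon RT-qPCR gives Il7 from epithelium and stroma, divided by actin from every cell present.

That matters because T cells can change the tissue itself. Rag1-deficient mice have no lymphocytes of the adaptive lineages, and restoring T cells can alter epithelial proliferation and cell number while adding cells that supply actin but almost no Il7. Both readings could therefore fall with no change in expression per epithelial cell. The two methods could even agree closely in the first cohort, because both respond to tissue composition, and we would carry that false reassurance through two years.

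Does the lipocalin screen protect us? It detects inflammation, but epithelial turnover and lymphocyte numbers can shift without colitis. It also removes mice according to something the treatment causes, so an inflammatory preparation would be judged on its least affected recipients. Unfractionated cells include regulatory T cells, so severe colitis should be uncommon and I would keep that transfer. Saline littermates, randomisation across cages and engraftment checks deal reasonably with baseline, microbiota and failed transfers, but none separates cell number from expression.

To separate them, we need the epithelial cells on their own. Sorting live EpCAM-positive, CD45-negative cells removes stroma and lymphocytes, and puts both Il7 and actin on an epithelial basis. It also measures the endogenous transcript directly.

I'm fairly confident that either whole-organ score risks ranking tissue remodelling as gene regulation, so I would make two changes. From the first cohort onwards, we should score preparations by RT-qPCR on sorted epithelial cells, relative to each cohort's saline controls, whatever the cross-check shows. We should also retain mice with raised lipocalin-2, reporting inflammation beside each score so that exclusions cannot quietly reorder the ranking.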